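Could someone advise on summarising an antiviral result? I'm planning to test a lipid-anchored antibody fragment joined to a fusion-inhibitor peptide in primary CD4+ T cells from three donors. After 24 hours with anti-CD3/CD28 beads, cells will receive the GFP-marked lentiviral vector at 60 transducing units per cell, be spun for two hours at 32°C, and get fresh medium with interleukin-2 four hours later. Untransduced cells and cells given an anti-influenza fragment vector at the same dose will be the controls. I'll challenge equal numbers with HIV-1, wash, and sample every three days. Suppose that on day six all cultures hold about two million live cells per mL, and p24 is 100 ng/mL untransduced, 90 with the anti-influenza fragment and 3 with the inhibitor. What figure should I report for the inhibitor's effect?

The choice of denominator depends on separating the inhibitor's effect from that of transduction. Sixty transducing units per cell with a two-hour spin could stress primary T cells, and unhealthy cells make less HIV-1, so it is reasonable to ask whether that explains the low p24.

Your controls answer this. The anti-influenza cells received the same vector dose and handling, yet produced 90 ng/mL against 100 in untransduced cells, so the procedure accounts for about 10% at most. Toxicity specific to the inhibitor would have to be severe to cut virus output thirtyfold, and should leave noticeably fewer cells after six days. Instead, cultures started with equal numbers all hold about two million live cells per mL. Correcting for cell number leaves the comparison unchanged, at 45 versus 1.5 ng per million live cells.

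The anti-influenza vector is therefore the right reference, and the calculation is 1 − 3/90, or 96.7%. Work out that ratio within each donor, then give the geometric mean with the three individual values, and show the time course alongside it, since the gap in a spreading infection depends on the sampling day.

Report about 97% inhibition of p24 production on day six, a thirtyfold reduction relative to the control vector, with comparable live-cell counts.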